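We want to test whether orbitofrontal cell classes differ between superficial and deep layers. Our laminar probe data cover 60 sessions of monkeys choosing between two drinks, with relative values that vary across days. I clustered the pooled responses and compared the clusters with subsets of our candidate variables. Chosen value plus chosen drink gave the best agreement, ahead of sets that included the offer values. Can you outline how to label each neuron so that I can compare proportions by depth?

Establish the number of classes independently before labelling anything. Peak agreement tends to undercount, because correlated values and daily preference shifts can merge clusters. Any offer-value cells would then be mislabelled, potentially hiding a layer difference.

Run regressions, adding variables while each accounts for at least another 5% of responses. At that size, choose the subset whose nearest-variable labels have the highest adjusted mutual information with your clusters. Assign each centred response to its closest signed variable by cosine similarity, then compare layers. Simulating known classes with your correlations and drift will show how reliably they separate.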